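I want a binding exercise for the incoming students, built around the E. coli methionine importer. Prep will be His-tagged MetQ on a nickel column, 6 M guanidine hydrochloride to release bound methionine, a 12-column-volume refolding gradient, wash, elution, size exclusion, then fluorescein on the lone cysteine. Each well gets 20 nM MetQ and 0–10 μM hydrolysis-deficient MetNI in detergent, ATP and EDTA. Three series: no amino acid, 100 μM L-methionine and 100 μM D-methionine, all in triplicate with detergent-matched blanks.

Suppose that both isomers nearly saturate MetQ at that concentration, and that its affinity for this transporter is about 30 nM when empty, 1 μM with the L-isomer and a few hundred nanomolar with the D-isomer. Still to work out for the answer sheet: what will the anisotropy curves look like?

Labelled MetQ tumbles quickly on its own and more slowly when bound to detergent-solubilised MetNI, so anisotropy reports the fraction bound. ATP with EDTA holds the transporter in its nucleotide-bound state throughout.

Could the guanidine step leave MetQ misfolded and distort the affinities? Small periplasmic binding proteins generally refold well, and size exclusion removes aggregates. Any remaining inactive protein would mainly shrink the signal, equally in all three series, because they share one preparation. It would not reorder the curves.

At 20 nM, MetQ takes up an appreciable share of the transporter in the tightest series, so students should fit with the quadratic binding equation. Half-saturation falls at the dissociation constant plus 10 nM.

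Against log MetNI concentration, expect three rising sigmoids with similar baselines and roughly similar upper limits. Empty MetQ rises first, with a midpoint near 40 nM and a plateau by about 1 μM. The D-methionine curve follows, with a midpoint of a few hundred nanomolar. The L-methionine curve lies furthest right, half-saturated near 1 μM and about 90% saturated at 10 μM.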